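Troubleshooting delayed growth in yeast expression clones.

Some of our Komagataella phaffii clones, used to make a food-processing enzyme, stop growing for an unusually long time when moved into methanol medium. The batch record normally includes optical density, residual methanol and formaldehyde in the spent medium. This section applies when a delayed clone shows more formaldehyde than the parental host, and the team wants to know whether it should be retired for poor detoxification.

Spent medium cannot justify that decision. Cells that release formaldehyde readily may give severalfold higher readings throughout a delay without accumulating it or dying. Base the decision on cell extracts and viability together.

1. Seed clone and host in identical methanol medium at about OD600 0.2. Sparse cultures yield too little pellet while stalled.
2. Follow both at intervals of two to three hours, allowing over 5 mL each time. A single sample could miss a brief internal rise.
3. Log density and plate dilutions, since arrested and dead yeast both scatter light.
4. Centrifuge 5 mL immediately at 16,000 × g, and reserve the entire supernatant for Nash and formate tests. Estimate carryover as leftover liquid volume × its concentration, because carryover can mimic accumulation.
5. Take up the cells in a small, logged volume of 25 mM Tris-HCl, pH 8.0, containing 150 mM NaCl. Pilot this volume so that the host signal stands clear of background.
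6. Perform five one-minute bead-beating cycles, icing for two minutes after each. Confirm breakage microscopically, because yeast walls are tough, and then clarify by centrifugation.
7. React triplicate 50 µL portions with 50 µL of 34 mM alkaline Purpald for 20 minutes. Add the same volume of 33 mM sodium periodate to every well to form the purple product. Compare absorbance at 550 nm with newly made 0.1–100 µM standards, including a spiked extract to reveal losses.
8. Report extract concentration × buffer volume ÷ (cell count × mean cell volume), so that differences in biomass do not distort the comparison.

A clone that exceeds the host internally while losing viability fits poor detoxification. One with host-like contents, stable counts, and high external formaldehyde and formate fits carbon wastage better.

Treat either verdict as tentative. The patterns come from a few bacterial mutants, and extracts average over all compartments, including peroxisomes. Use the parallel host culture as your benchmark instead of a fixed threshold.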